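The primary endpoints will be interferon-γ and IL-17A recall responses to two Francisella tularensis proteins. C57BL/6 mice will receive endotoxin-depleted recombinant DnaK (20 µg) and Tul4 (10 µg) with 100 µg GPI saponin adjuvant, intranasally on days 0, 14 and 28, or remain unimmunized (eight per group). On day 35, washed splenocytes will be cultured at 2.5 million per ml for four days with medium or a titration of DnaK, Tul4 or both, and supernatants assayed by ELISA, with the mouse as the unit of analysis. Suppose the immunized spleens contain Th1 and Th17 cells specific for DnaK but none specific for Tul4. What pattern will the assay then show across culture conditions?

Let's follow what reaches each well. DnaK is processed and presented to the primed Th1 and Th17 cells, which release their cytokines. Tul4 is presented too, but finds no expanded population to recognise it.

Could the saponin leave the spleen nonspecifically activated, given that the unimmunized mice never receive it? To mislead us, that activation would have to survive a week after an intranasal dose, then washing, and still rival a recall response. That is unlikely, and any spontaneous secretion would show in each mouse's medium wells.

We should also ask whether the proteins stimulate innate cells. Tul4 can engage TLR2, particularly if lipidated, and endotoxin depletion would not remove that activity. It might cause some bystander cytokine release or modestly amplify the DnaK response. Without T cell receptor stimulation, though, we expect far less interferon-γ and IL-17A, and the unimmunized cultures will reveal most of that background.

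So we expect immunized splenocytes to make both cytokines with DnaK, rising with dose and perhaps plateauing. Tul4 alone should stay at or near medium levels, and the mixture should roughly match DnaK alone at the same DnaK concentration. Unimmunized cultures should stay low throughout. A response to the mixture would therefore reflect DnaK recall alone.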